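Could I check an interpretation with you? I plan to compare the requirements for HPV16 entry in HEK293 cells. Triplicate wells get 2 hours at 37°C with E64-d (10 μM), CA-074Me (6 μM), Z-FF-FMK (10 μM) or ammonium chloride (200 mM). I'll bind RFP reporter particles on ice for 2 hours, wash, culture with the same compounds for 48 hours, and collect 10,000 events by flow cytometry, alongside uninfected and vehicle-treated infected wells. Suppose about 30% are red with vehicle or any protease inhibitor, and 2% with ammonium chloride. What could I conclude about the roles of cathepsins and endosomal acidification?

The number I'd look at first is the ammonium chloride concentration. Endosomes are usually neutralised with about 10–30 mM. At 200 mM you add nearly 400 mOsm to medium that is already around 300, along with a heavy ammonia load, for about 50 hours. Toxicity would only need to stop division or suppress protein synthesis to mimic an entry block, because HPV16 needs mitosis to deliver its DNA to the nucleus and RFP must then be made. At this dose I'd expect arrest and extensive death, easily enough to explain a fall from 30% to 2%. Your controls wouldn't reveal that, and collecting 10,000 events doesn't help, since those may be debris or arrested survivors.

The same worry is small for the protease inhibitors. Their doses are conventional, and an unchanged 30% shows that the cells still support entry and expression. The question there is whether the cathepsins were really inhibited. These are cell-permeant, irreversible inhibitors present throughout, so substantial inhibition is likely, although residual activity could suffice if little cleavage is needed. A cathepsin B and L activity assay at the start and end would check this.

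You could therefore conclude that cathepsins B and L appear dispensable for entry in these HEK293 cells, subject to that check, but you could conclude nothing about acidification. HPV16 may well require it, but 200 mM would probably abolish the signal either way. Check whether 20 mM was intended, and repeat at roughly 5–30 mM with an osmotically matched NaCl control and low-nanomolar bafilomycin A1 as an independent test. Measure viability, cell number and expression of a transfected RFP plasmid under each treatment. Loss of infection in cells that still divide and express RFP would support a requirement for acidification.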